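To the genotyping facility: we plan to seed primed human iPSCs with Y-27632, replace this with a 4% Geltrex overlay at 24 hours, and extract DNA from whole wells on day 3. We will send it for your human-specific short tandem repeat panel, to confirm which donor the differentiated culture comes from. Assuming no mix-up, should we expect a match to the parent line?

Most people ask about DNA from the mouse-derived matrix, but the human-specific panel takes care of that.

More interesting is the day between plating and induction, as a lag of that kind can redirect differentiating cells. Here it does, though no one knows why. A 24-hour overlay yields epiblast-like or amniotic cysts, and getting germ cell-like cells takes an overlay at about 2 hours, with the ROCK inhibitor retained for the first day.

To affect your answer, though, the mixture of lineages would have to influence what we measure. Repeat lengths are inherited from the donor and are the same in all these cell types, so whichever ones grow will give the same profile. Expect a match, keep your schedule, and send the DNA as usual.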